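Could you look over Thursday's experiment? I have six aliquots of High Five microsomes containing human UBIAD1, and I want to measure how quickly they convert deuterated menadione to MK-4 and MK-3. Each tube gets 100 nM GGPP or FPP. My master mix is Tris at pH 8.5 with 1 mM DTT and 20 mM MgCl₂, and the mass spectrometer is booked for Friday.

Remake the mix without MgCl₂. In microsomes, this usual supplement suppresses MK-4 formation from GGPP while stimulating the FPP and GPP reactions up to 30 mM, so your plan would favour MK-3.

Spend the first aliquot testing each donor at 0, 0.1, 1, 10 and 30 mM added MgCl₂. Expect GGPP to do best at zero. Then measure both donors in a shared buffer and at their own optima, stating the magnesium beside every rate. Findings vary among labs, so confirm the magnesium response and best pH in each preparation.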